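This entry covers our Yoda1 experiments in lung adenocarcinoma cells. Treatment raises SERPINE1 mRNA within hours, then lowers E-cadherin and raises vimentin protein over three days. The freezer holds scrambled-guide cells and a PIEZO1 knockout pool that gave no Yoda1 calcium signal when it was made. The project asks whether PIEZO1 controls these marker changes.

A hasty report would credit every change to PIEZO1 on the strength of a few minutes of imaging. Days of exposure may allow other routes to act. Removing PIEZO1 often eliminates slow effects, even four days on, but it can also weaken early transcription while only partly reversing protein changes. Published results are mixed, so establish which applies here.

1. Run both genotypes side by side, each with time-matched vehicle, in at least three independent experiments. Compare baselines, since a shifted starting level can distort fold changes.
2. Verify calcium loss at every passage used, up to the highest dose. Genotype the pool and keep passages low, because functional cells may expand.
3. Confirm that ATP still raises calcium and EGF still induces markers. Otherwise, general unresponsiveness could resemble channel dependence.
4. Collect early RNA and late protein across several doses. Neither readout substitutes for the other, and off-target effects can also increase with dose.
5. Calculate R = log(treated/vehicle in knockout) / log(treated/vehicle in control) for every endpoint. This is the decisive step: zero indicates complete dependence and one indicates none. Give confidence intervals, since weak control responses make R erratic. Test the genotype-by-treatment interaction with experiment as a block.
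6. Repeat with PIEZO1 siRNA to guard against editing artifacts. Use an intracellular chelator to ask whether early responses need calcium.
7. Retest persistent responses in validated null clones before labeling them off-target. Persistence in a pool proves neither another target nor a failed knockout.

Build conclusions on doses and endpoints with strong control responses and low R, crediting PIEZO1 only with what its removal eliminates. Comparing early RNA with late protein changes both time and readout, so it cannot show that late effects are generally nonspecific. A residual may also not carry over to other cells, other agonists or stretch.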